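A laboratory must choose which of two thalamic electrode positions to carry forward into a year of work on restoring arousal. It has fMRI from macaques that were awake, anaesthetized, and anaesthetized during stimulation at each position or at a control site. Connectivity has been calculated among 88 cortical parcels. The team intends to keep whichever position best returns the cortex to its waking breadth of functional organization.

The choice depends on measuring both the loss and the recovery of principal gradient range, the distance between the extreme parcels on the first diffusion map axis. Standard processing keeps the strongest tenth of each row and applies normalized angle similarity. At this resolution it can miss either change, so a useful electrode position could be abandoned.

Commit in advance to four pipelines: cosine at 10% density as primary, and normalized angle at 10%, 50% and 90%. Use alpha 0.5 throughout, because kernel and density matter far more. Should any affinity graph fragment, raise density across the dataset to avoid inflated ranges.

Within each pipeline, first estimate the contraction from waking to anaesthesia. Next estimate re-expansion at each position, checking that it accompanies arousal and is absent at the control site. Then contrast the two positions directly, reporting all standardized effects. Eigenmode-based hierarchical integration is a useful companion measure and may track arousal better.

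These pipelines have not been formally tested against each other. Favour a position whose advantage holds across them, and keep both candidates if the ranking flips.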